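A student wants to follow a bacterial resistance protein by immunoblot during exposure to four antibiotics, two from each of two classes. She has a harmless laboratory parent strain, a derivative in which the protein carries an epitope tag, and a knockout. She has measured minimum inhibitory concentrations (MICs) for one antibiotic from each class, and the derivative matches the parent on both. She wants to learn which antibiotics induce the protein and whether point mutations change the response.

**What must she measure before blotting, and why?**

She needs side-by-side MICs for all three strains on all four antibiotics, ideally in twofold steps from the knockout's MIC to twice the parent's. Drugs that share a binding site need not respond alike to tagging, so her two matches leave the other two drugs undecided.

**Suppose one remaining drug gave MICs of 64, 8 and 0.25 mg/L for parent, derivative and knockout. Could she use the derivative?**

She could, provided protection is also clear on the fourth drug. The loss would be 64/8, or eightfold, but retained protection would be 8/0.25, or 32-fold. That supports following induction. An MIC near the knockout's, or a question about native activity, would call for a different tag.

**Which strain should then anchor her doses and mutant comparisons?**

The tagged derivative should anchor both. A quarter of the parent's MIC would be 16 mg/L, twice what stops the derivative growing. She should instead check growth and blots over doses extending far below 8 mg/L. Likewise, a neutral mutation in the tagged protein would look eightfold defective against the parent.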